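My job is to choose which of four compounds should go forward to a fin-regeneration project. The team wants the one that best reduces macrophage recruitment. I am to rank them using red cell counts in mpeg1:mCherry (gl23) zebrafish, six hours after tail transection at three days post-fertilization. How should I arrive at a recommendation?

My ranking depends on which cells disappear. This line labels some neutrophils, so red totals exaggerate macrophages, and a neutrophil inhibitor could win undeservedly. With neutrophils marked green, I would expect roughly one labeled cell in seven at control wounds to show both colors.

I need larvae that also carry mpx:GFP (i114). Reading both channels slice by slice, I will count anything evenly filled with red and green as a neutrophil, and the other red cells as macrophages. I will recommend the compound that most reduces that macrophage count relative to vehicle.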